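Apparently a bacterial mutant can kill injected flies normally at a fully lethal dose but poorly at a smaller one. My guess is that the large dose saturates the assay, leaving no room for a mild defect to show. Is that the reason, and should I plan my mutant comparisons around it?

Saturation is plausible, but it has not been demonstrated. Having fewer live cells in the mutant inoculum could also explain it. The pattern itself does occur: in male Drosophila, one Providencia alcalifaciens mutant matches wild type at about 30 CFU yet kills later and less often at about 10.

Plan to check for that in your system, even if your usual dose catches other mutants. Reduce the dose until a few wild-type-infected flies survive, plate both inocula to confirm equal viable counts, and compare the strains there too before calling any gene dispensable.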